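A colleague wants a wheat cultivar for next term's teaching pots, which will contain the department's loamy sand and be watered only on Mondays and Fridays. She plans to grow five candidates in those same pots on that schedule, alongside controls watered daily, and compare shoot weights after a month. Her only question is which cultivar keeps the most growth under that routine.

Her plan answers her question. Loamy sand can harden considerably as it dries, and hard soil stunts wheat by itself, which matters when someone attributes a pot ranking specifically to water shortage. She is making no claim about cause. Whatever this soil does between waterings will also happen next term, so it belongs in her comparison and needs no separate control. She should replicate and randomize the pots, divide each cultivar's mean shoot weight under twice-weekly watering by its control mean, and choose the one with the highest ratio.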